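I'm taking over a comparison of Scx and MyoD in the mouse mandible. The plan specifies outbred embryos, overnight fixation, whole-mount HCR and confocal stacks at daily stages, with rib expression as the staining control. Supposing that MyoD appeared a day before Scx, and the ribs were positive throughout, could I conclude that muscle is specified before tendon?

The whole claim would rest on one blank, in compact tissue that reagents have to enter from outside. Whatever a reagent can't reach behaves as though it weren't there. I remember that bacterial DNA escapes a removal column during sputum RNA extraction, probably because the bacteria stay intact in a buffer that readily breaks human cells.

My ribs would be like those human cells, showing only that the procedure works somewhere. The mandible probably admits probe less well, and the fainter transcript would suffer most. Access is unproven as the explanation, but whole mounts do miss early jaw Scx, even with more probe. So no, that lag could be false.

I'll date both genes on fresh-frozen sections. That means freezing unfixed heads in OCT, cutting 12–20 µm serial sections, and fixing slides in cold 4% paraformaldehyde for 15 minutes. I'll require signal above no-probe controls in adjacent sections and several embryos, working backward until sections are negative. If both genes first appear together, I'll write "order unresolved".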